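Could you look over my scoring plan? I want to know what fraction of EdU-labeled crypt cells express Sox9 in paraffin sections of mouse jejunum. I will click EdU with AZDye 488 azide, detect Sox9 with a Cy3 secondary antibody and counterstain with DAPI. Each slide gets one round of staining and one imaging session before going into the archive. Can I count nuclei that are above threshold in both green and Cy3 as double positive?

Yes, you can read the two channels as you propose.

Double positives with this EdU dye become suspect when a section is bleached and then given a second green stain. In paraffin sections of mouse intestine, clicked AZDye 488 is still bright after two lithium borohydride treatments, so its light can be credited to the next marker in that channel. Your slides are stained and imaged once, with Sox9 in a channel of its own. Green reports EdU, Cy3 reports Sox9, and neither has an earlier stain to inherit.

Prepare your usual single-color controls and a section without the Sox9 primary antibody. Choose exposures that avoid saturation and hold them constant across slides. Outline nuclei on DAPI in well-oriented crypts, measure both signals within each outline, and set the thresholds from your negative controls.

For each mouse, divide the number of nuclei positive for both labels by the number positive for EdU, and report that as the Sox9-positive fraction of labeled cells.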